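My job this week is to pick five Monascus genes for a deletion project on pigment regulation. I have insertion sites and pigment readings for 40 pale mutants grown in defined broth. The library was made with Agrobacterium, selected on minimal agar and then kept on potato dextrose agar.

Nothing shows that these strains ever grew alone on minimal medium. Auxotrophs can survive selection, perhaps fed by surrounding hyphae or bacteria, although that explanation is unproven. They would barely grow in defined broth, so choosing the palest cultures could fill my shortlist with nutrient biosynthesis genes.

I will first obtain bacteria-free single-spore isolates and spot equal numbers of washed spores on rich, minimal and screening media, keeping strains apart and including the parent. After a week, poor growers get supplement tests. If a nutrient restores both biomass and pigment, that strain leaves my regulator shortlist.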